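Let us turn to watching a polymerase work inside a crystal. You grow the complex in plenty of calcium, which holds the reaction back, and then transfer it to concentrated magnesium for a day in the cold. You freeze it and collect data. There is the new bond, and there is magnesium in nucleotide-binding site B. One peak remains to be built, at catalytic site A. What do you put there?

Most people would choose magnesium. Yet that site can still be about three quarters calcium. Site B can exchange without site A following, and product records the whole soak, whereas the metal reflects the instant of freezing. So try 0.7 calcium and 0.3 magnesium first. Refine those occupancies independently of site B and product, with their sum at most one and B-factors near the ligands' values. That starting guess has slender support, and your crystal may exchange fully, so vary it and check for calcium's anomalous peak.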